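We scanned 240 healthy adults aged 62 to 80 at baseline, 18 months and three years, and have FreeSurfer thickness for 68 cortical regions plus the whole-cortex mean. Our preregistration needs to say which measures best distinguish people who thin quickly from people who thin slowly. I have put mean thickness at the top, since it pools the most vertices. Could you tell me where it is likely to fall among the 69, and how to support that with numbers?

Averaging across the cortex shrinks both measurement error and true differences in thinning rate, in roughly similar proportions. Each has a local part that largely cancels and a cortex-wide part that survives. Expect the mean to fall near the median region or somewhat above it. First place would require it to lose much more noise than signal.

To get numbers, estimate the two components for all 69 measures.

1. Run every dataset through the longitudinal stream. Processing visits independently costs a good deal of reliability.
2. Obtain several cohorts of similar age with at least four scans over more than four years. Remove nonlinear age trends, sex and scanner effects, and fit each person's slope in percent per year. The variance of these slopes is S. Leftover noise raises it a little, and selective dropout lowers it. Your three-year slopes contain too much noise for this job.
3. Obtain several sets of rescans taken days to weeks apart. Half the variance of the paired percentage differences is the error variance, E. Avoid same-session pairs, whose shared errors make E look too small.
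4. Compute reliability as S/(S + E/T), where T is the sum of squared deviations of scan times from their mean. Your visits at 0, 1.5 and 3 years give T = 4.5.
5. Rank the measures, and inspect both S and E, since only their ratio sets the order. Repeat with each pairing of source cohorts. Exact ranks transfer poorly between datasets, so preregister a range.
6. Compare E/4.5 with the average squared standard error of your participants' slopes to see whether the borrowed error fits your scans.

Report the reliabilities alongside the ranks, because even a well-placed thickness measure may be more noise than signal at three years. A later visit would help far more than choosing the mean over a typical region.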